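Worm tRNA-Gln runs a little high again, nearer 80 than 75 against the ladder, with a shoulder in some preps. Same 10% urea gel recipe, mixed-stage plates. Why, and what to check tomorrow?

My best bet is a mobility offset, with the shoulder a separate, prep-dependent effect. Modified, partly folded tRNA can easily run a few nucleotides off, and a DNA ladder makes RNA look longer. I'll confirm that my expected length includes CCA, then check these in order:

1. For ladder mismatch or folding, I'll run RNA markers and, if available, a transcript of the same tRNA. I'll heat samples in at least 50% formamide at 90 °C for 2 minutes and load a pre-run gel at about 50 °C. A shift against the RNA markers on the hotter gel points to folding.
2. An upper shoulder could be residual charged tRNA. I'll incubate half of an affected prep in 100 mM Tris, pH 9, at 37 °C for 30 minutes, precipitate it and see whether the shoulder collapses.
3. A lower shoulder suggests CCA trimming, so I'll compare fresh RNA from well-fed worms, since my plates may differ in starvation. I'll do this for an upper shoulder too, because CCA-less tRNA-Thr from starved trypanosomes runs above the intact form, though that may not hold in worms.
4. Salt or overloading can distort the band, so I'll include an ethanol-washed sample at a quarter of the load.

If the shoulder survives, I'll probe for precursor flanks and compare synchronized worms, then sequence the excised band to look for isodecoders or altered ends. If only the steady offset remains, I'll note it and carry on.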